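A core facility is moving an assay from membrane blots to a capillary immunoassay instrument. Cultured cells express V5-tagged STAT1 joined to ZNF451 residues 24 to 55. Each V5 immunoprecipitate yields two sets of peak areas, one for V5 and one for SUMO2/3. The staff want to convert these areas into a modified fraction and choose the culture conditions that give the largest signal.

Suppose a capillary receives N fusion molecules, of which a fraction f carry an average of m SUMOs each. Within the linear range, the total V5 area is aN and the SUMO2/3 area is bNfm, where a and b are detection constants. Their ratio is

R = (b/a)fm.

A noncleavable linear STAT1-SUMO2 standard has f = m = 1. Assuming similar antibody recognition,

R / R(standard) ≈ fm.

This approximates f, and overstates it when molecules carry multiple SUMOs.

Now consider what sets f. If conjugation has rate constant k, deconjugation d and conjugate degradation p, a simple steady-state model gives

f ≈ k / (k + d + p).

Adding MG132 looks helpful because it lowers p. But k depends on free SUMO2/3, which proteasome inhibition traps on other proteins. The module may be particularly dependent because it uses one SUMO for transfer and another behind the E2. If p was already small, lowering k dominates and f falls, whatever the detector. Therefore, omit MG132 by default.

To obtain the areas, express fusion, unfused STAT1 and standard for 24 to 48 hours. Include a fusion mutated in both SUMO-interacting motifs, since a single mutant can still contribute to k. Confirm that four hours of 5 µM ML792 removes the conjugate peaks. Extract in cold Tris-buffered saline containing 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide, then capture V5 and run both detections.

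The supply mechanism is unproven, laboratories disagree about the effect, and p may be large for some targets. Test yours with vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes earlier) and both. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, the last on a gel retaining small proteins. Falling R and free SUMO with constant fusion suggest depletion, provided a hot SDS lysate excludes insolubility. Add MG132 routinely only if the signal demonstrably improves.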